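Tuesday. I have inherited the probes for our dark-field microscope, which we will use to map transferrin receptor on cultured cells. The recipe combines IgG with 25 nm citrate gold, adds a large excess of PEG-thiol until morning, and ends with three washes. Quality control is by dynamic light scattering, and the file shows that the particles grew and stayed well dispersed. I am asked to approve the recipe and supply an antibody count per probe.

A quick approval would credit the size increase to antibody when these probes might carry next to none. PEG alone enlarges and stabilizes gold. Worse, that long soak in thiol plus washing can take adsorbed IgG below detection, probably by displacement, even though the IgG arrived first and had room to spare. Changing the readout does nothing to that chemistry.

What I need above all is a sulfur anchor. I will treat the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per protein, overnight at 4 °C in HEPES-buffered saline at pH 8.6. Then it gets two hours with bare gold at 4 °C. I will begin around 10 IgGs per particle and back off if I see aggregation. After that come excess 5 kDa methoxy-PEG-thiol, another night at 4 °C, and the spin washes.

Could the old recipe be fine? Possibly, since experience varies from lab to lab. I will run unmodified IgG alongside and assay the supernatants from before and after the backfill to see where it goes.

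For the count, I need gold and protein measured separately. Absorbance at 450 nm gives me the washed gold, with a coefficient of 1.1 × 10⁹ M⁻¹ cm⁻¹. About half the linked IgG should stay, so I will budget for 1.2 µg per 10¹² particles. I will strip with DTT, heat in SDS for 15 minutes at 95 °C, spin out the gold, and run the liquid on SDS-PAGE with a fluorescent stain. PEG moves the bands, so I want standards with and without it.

Protein mass divided by molar mass, divided again by moles of particles, is the number I will report for each batch. If a lane looks empty, I can only say it holds less than my faintest visible standard. I will sign off once the probes also label cells better than PEG-only gold does.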